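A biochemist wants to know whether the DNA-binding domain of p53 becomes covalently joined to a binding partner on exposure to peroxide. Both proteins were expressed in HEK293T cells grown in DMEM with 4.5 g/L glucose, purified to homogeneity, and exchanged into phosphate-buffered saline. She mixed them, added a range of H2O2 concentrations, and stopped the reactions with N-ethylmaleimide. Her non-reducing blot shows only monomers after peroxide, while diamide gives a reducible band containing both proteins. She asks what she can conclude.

The amount of disulfide on a blot reflects formation minus removal up to the moment thiols are blocked. Let C be the fraction of protein linked, f the formation rate constant, and r the removal rate constant. In a simple model with steady oxidant:

dC/dt = f(1 − C) − rC

C therefore approaches f/(f + r), and a blank lane can mean either small f or large r.

Inside cells, glucose feeds NADPH production and thereby supports removal by thioredoxin and glutathione. This is the likely, though untested, reason that high-glucose culture can conceal peroxide-induced p53 complexes. When living cells are exposed, one therefore grows and treats them in low glucose.

Here the peroxide met purified proteins in saline. The tube holds no reductases or NADPH, whatever the producing cells were fed, so r is effectively zero and C = 1 − exp(−ft). Undetectable C now implies little formation, and diamide confirms that a linked pair can be seen.

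She should accept the ordinary reading: peroxide does not detectably link these proteins in vitro at the doses and times used. Remaking them in another medium is unnecessary.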